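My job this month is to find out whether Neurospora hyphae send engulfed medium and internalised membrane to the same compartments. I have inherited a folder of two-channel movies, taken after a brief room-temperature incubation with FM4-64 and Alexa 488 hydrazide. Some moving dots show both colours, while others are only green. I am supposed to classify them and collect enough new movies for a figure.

What would make a dot only green? Sorting could, but so could a wall that holds back FM4-64 while the hypha is already taking in Alexa. Adding the dyes together does not ensure that they arrive together, and more movies would only repeat that bias.

I need uptake paused until both are at the membrane. I will chill the hyphae for ten minutes, then keep them in the dye mixture on ice for about 45 minutes. Neither dye can wait until warming. After an ice-cold wash, I will check that the cytoplasm has no dots, chase for about 40 minutes at room temperature, and calculate the fraction of green dots that are also red.

Warm-loaded hyphae will get an identical chase. If cold loading removes most green-only dots, I will call them a probable staining or detection effect. Otherwise I will load longer, until overlap levels off, and check detection limits before suggesting sorting. The wall explanation is unproven and these times come from an alga, so I must establish loading time and cold recovery in Neurospora.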